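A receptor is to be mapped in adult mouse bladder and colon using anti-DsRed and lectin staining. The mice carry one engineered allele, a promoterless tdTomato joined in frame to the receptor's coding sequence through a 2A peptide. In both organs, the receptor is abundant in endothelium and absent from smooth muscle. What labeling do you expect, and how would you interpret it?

Model answer: Red visceral vessels bring to mind reporters that stay partly active when supposedly shut off. Ai65F can label vessels in these organs without Flp, falsely suggesting expression of the driver gene. That error requires a reporter with its own promoter, whose silence depends on an inserted block.

This allele has neither a separate promoter nor a stop cassette. Its tdTomato is translated from the receptor's own message. Expect red, lectin-positive endothelium and unlabeled smooth muscle in both organs. Stain and image in the ordinary way, and record the vascular signal as expression of the receptor gene.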